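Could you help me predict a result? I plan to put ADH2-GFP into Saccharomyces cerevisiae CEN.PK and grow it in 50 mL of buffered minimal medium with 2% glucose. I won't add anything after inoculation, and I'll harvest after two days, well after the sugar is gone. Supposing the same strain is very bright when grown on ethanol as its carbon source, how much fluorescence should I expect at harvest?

A promoter's reading on fresh ethanol need not predict its reading when cells consume the ethanol they made from glucose. In CEN.PK in minimal medium, ADH2 stays weak after that diauxic shift, so expect roughly 30-fold less GFP than in your ethanol culture. The cause is unknown.

I would plan the work this way.

1. Build SSA1-GFP and HXT7-GFP as well. Both rise after the shift without an inducer.
2. Grow all three reporters and a GFP-free control in the medium you will use for production.
3. Sample through both days, including 24 and 48 hours. Measure glucose and ethanol to locate the shift, and compare background-corrected fluorescence per cell at harvest.

SSA1 should peak near 48 hours, with some expression during growth on glucose. HXT7 peaks modestly near 24 hours, so test both if you shorten the run to one day.

Keep ADH2 if it proves strong in your batch, or if silence on glucose matters more than strength. Otherwise, start with SSA1 and confirm it with the gene you actually want to express.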